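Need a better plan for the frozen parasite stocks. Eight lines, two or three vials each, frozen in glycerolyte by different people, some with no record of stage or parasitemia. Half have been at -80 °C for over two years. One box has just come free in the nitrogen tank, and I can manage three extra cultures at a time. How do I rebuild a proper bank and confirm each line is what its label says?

Move all the vials into nitrogen now, on dry ice, then rebuild in batches of three, three and two. Assuming these are P. falciparum, allow roughly three to four weeks per batch.

1. Start with irreplaceable lines, then the oldest. Thaw only one vial each.
2. Use stepwise 12%, 1.6% and 0.9% NaCl, the last with 0.2% glucose. Culture in 5 mL at 2 to 4% hematocrit with fresh red cells.
3. Allow three to four weeks before giving up, adding fresh cells weekly, since essentially only rings survive. If one fails, look for a replacement before using its last vial.
4. Handle one line at a time with its own medium, and freeze two insurance vials early.
5. Freeze six master vials and four working vials per line in glycerolyte at about 5% rings. All 80 fit an 81-place box as you retire the originals. Record date, stage, parasitemia and operator.
6. From that same culture, test for mycoplasma and compare msp1, msp2 and glurp types or a SNP barcode with reference data. Lines sharing a parent need edit-specific PCR or sequencing, plus drug phenotyping where relevant.
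7. Test-thaw one new vial per line before retiring anything, and lodge two masters in another lab's tank.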